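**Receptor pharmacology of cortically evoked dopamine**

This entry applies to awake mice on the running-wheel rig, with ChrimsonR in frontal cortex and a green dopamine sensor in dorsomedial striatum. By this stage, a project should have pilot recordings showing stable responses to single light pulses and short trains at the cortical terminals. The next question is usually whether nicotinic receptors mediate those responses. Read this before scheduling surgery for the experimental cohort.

1. **Implant an optofluid cannula and give mecamylamine through it.** This choice matters most, because it puts the drug at the site of stimulation and recording. Intraperitoneal dosing, even at 10 mg/kg, can leave the optogenetic response untouched while greatly weakening visually evoked dopamine. A sensory control therefore cannot validate a negative result. Higher doses bring peripheral effects, and lower light power is an unproven remedy. Animals with ordinary fibers need added infusion access.

2. **Make the solution that day.** Dissolve mecamylamine in sterile saline to 2 µg/µL and filter it to keep the channel clear. Use a pump and a 10 µL gas-tight syringe for steady flow.

3. **Collect roughly 7.5 minutes of baseline.** Every 30 seconds, deliver one, three or ten pulses (625 nm, 5.5 mW, 10 ms, trains at 20 Hz). This provides a reference at each level of drive.

4. **Infuse at 0.06 µL/min, then repeat the recording.** Allow about 10 minutes, which delivers 0.6 µL. Slow flow limits tissue disturbance.

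5. **Run every mouse with saline too.** Use separate days and counterbalance the order, since fluid delivery and rundown can shrink signals by themselves.

6. **Find the peak in the two seconds after stimulation.** If you z-score, pool both recordings for the mean and standard deviation, because scaling them separately can hide a real change.

7. **Report 100 × post-infusion peak / baseline peak.** Pair drug and saline values by mouse for each pulse number. Plan for a drop of around 60%. Do not label the rest non-nicotinic, since incomplete block is possible alongside muscarinic signaling and collaterals to the midbrain.

8. **Confirm that evoked acetylcholine persists after infusion.** Mecamylamine at about 10 mM may also act on NMDA receptors, and its specificity here is unestablished. The settings rest on limited evidence from one region, so try them in a few animals before running the full cohort.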